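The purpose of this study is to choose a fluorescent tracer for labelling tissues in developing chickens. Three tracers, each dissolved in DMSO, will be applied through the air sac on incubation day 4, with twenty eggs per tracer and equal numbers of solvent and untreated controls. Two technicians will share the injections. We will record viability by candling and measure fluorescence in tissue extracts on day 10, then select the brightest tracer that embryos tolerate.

The ranking will be meaningful only if handling contributes few deaths. Each technician will therefore seal every egg and rest it horizontally within seconds of dosing, before taking another. Incubation will continue horizontally. Completing a tray first would leave embryos floating beneath concentrated DMSO for minutes, which reportedly costs lives and could make the slower technician's tracer appear harmful.

Both technicians will handle all groups in a randomised, interleaved order, logging any delay once the egg is down. As the size and cause of the upright penalty are unconfirmed, each will first practise with solvent eggs alongside untreated ones. Excess deaths will prompt checks of time upright and membrane punctures, followed by a smaller volume if needed.

We will report each tracer's difference in survival from solvent controls, with a confidence interval, and repeat the calculation without delayed eggs. A ranking that changes will be treated as provisional. Tolerance will be claimed only where tissue fluorescence exceeds control background, because an embryo may survive a tracer that never reached it.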